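Read hastily, similar results in magnesium-free buffer suggest that two calcium sensors are interchangeable. Inside cells, magnesium brightens their calcium-free states by different amounts, so one may have a much larger working range than the other.

Bonds joining two membranes invite a similar mistake. They appear fixed when only thermal motion acts on them, yet shift aside when an osmotic shock opens blisters among them. Each easy test lacks the influence that would reveal the property.

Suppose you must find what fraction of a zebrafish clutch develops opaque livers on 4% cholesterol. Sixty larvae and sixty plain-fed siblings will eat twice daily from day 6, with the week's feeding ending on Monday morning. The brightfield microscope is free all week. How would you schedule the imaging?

You are choosing the state in which to look for an effect, and too comfortable a state can conceal it.

| Case | Easy condition | Revealing challenge |
|---|---|---|
| Sensors | Simple buffer | Magnesium |
| Bonds | Rest | Blister pressure |
| Larvae | Recent meal | Sustained fast |

The mechanisms differ, and fasting's is uncertain, though it may redirect fat to the liver. Imaging on Monday or Tuesday could misclassify a quarter to a third of responders as unaffected.

The fact to memorize is that about 48 hours of fasting reveals nearly all of them, whereas 24 hours helps little. Move both groups to food-free water two hours after Monday's meal, and image at that hour on Wednesday with constant lighting. Confirm that controls remain clear, and report the fast's length with your result.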